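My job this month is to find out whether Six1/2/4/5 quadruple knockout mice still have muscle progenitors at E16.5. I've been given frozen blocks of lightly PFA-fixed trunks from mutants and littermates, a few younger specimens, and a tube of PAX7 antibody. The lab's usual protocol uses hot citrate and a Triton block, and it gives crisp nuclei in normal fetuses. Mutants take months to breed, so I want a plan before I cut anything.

The natural first move is to run the usual stain and trust the mutant count if the littermates look good. But these deletions remove regulators of Pax7. Each surviving progenitor may hold less protein, so I could get perfect controls and a false zero. I need a stain proven on mutant cells.

The key addition is cold acetone followed by drying, which can reveal PAX7 that citrate and Triton leave undetected. The evidence is slim, the mechanism is unknown, and I don't know whether to keep the citrate, so I'll test that first.

1. I'll cut adjacent 10–12 µm sections through mutant back muscle, including a younger specimen where progenitors are likelier to persist, and rehydrate them in PBS. Limbs won't help, since they lack muscle without Six1 and Six4.
2. I'll assign sections to citrate only, acetone only or both, each with a no-primary control.
3. Slides receiving citrate will spend 15 minutes at 95°C in pH 6 buffer, then cool for 20 minutes.
4. Slides receiving acetone will spend **10 minutes in it at −20°C, then air-dry for 10 minutes**.
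5. I'll block in 5% horse serum with 0.5% Triton for 1–3 hours at room temperature.
6. Primary antibody goes on overnight at 4°C. After washing, secondary goes on for 45–60 minutes at room temperature.
7. I'll pick the treatment with the best specific nuclear signal in mutants and apply it to both genotypes.
8. I'll divide counts by myosin-positive area and check MYOD and myogenin, since cells may have differentiated or simply lost PAX7.

Brightness gets its own analysis, using only identically processed slides. If E16.5 remains blank while younger mutants show positive nuclei, a real loss becomes credible. If both are blank, I haven't demonstrated sensitivity and can say only that I detected no positive cells under these conditions.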